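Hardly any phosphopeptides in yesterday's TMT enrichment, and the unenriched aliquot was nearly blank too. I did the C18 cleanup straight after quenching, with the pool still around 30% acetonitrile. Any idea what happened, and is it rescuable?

Your peptides almost certainly went straight through the C18. At 30% acetonitrile most won't bind, even with TMT attached, which explains why the unenriched aliquot was blank too, assuming you took it after cleanup.

It's rescuable if you kept the loading flow-through and washes. Combine them, dry them in a SpeedVac, and redissolve in 0.1% TFA, adding more acid as needed to reach pH 2 to 3. Alternatively, dilute at least tenfold with 0.1% TFA to bring the acetonitrile to 3% or less. Desalt on a fresh, conditioned cartridge with sorbent weighing at least 20 times your peptide amount. Run about 1 µg to confirm recovery and labeling, then enrich. The labels are stable, and the channel ratios should survive because you had already pooled.

If those liquids were discarded, little is recoverable. The IMAC flow-through and the old cartridge will hold only a small, hydrophobic subset, so you'd need to relabel leftover digest or start again from lysate. In the unlikely event that the saved C18 flow-through is also empty, assay the original digests for an earlier loss.

Next time, dry or dilute the quenched pool and check its pH before loading, and keep every flow-through until you've seen the data.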